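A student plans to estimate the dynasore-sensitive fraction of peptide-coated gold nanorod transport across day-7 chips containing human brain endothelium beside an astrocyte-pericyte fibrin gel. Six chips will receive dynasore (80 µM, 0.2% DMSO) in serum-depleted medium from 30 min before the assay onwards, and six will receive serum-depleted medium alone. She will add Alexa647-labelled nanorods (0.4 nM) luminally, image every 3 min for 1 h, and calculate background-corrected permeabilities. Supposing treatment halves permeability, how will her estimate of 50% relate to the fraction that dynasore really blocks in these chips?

I notice that the groups differ in two things, dynasore and 0.2% DMSO, so strictly she measures their combined effect. Could the solvent account for much of a halving? DMSO can disturb membranes and loosen junctions, but that generally takes concentrations around a percent or more. Here the cells see about 28 mM for ninety minutes, which endothelium usually tolerates well.

If I allow, as a rough illustration, that DMSO alone shifts permeability by 5% either way, dynasore's own effect becomes one minus 0.50/0.95 or one minus 0.50/1.05, about 47 to 52%. To bring the true figure down to even 30%, the solvent would have to cut transport by nearly 30% itself, which is implausible at this dose. Matching DMSO in the controls is easy and tidier, but I would not expect it to change the answer.

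I also wonder whether the drug stays active during the measurement, since dynasore binds serum proteins and its action reverses on washout. She uses serum-depleted medium, pretreats for thirty minutes and keeps it present throughout, which covers both concerns. Both groups share the serum depletion, so that does not bias the comparison.

I therefore expect her 50% to be close to the fraction that dynasore really blocks in these chips, with any solvent bias probably a few percentage points at most and smaller than the variation between chips. She should keep calling it the dynasore-sensitive fraction, since that need not equal all dynamin-dependent transport.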